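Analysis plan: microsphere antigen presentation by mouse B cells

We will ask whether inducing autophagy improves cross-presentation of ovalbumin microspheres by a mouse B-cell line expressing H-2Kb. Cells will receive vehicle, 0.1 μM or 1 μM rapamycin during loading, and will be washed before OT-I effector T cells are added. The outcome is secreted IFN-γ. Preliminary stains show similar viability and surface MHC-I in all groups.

We will plan for a net decrease. Rapamycin-treated B-cell lines can stimulate poorly after washout, even when given processing-independent peptide and when viability, uptake and MHC-I appear normal. Support is limited and comes from human cells, so a pilot will check the direction here.

Every dose and vehicle will include minimal peptide, titrated to match a subsaturating microsphere response. With R = treated/vehicle IFN-γ, we will test D = ln(R for microspheres) − ln(R for peptide) across independent experiments, assuming proportionally equal general suppression. Only a nonzero D unexplained by labelled-microsphere uptake will count as altered processing.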